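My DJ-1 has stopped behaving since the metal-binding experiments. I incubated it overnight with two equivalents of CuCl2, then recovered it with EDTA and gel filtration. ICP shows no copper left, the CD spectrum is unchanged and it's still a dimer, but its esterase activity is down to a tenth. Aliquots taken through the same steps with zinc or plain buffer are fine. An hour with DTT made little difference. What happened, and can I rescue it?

Most likely copper catalysed the oxidation of Cys106, the nucleophile for the esterase reaction, to sulfinic or sulfonic acid. This cysteine oxidises unusually easily, and the sulfinic form keeps its fold and dimer. DTT should have reversed a sulfenic acid or an accessible disulfide, and your controls clear the handling. If so, there is no practical rescue, and I'd start a fresh prep now.

To confirm it, compare the sample with your buffer control:

1. Measure the intact mass. An extra 32 or 48 Da per subunit fits sulfinic or sulfonic acid. A ladder of 16 Da steps suggests that methionine or histidine has been oxidised too, which DTT won't repair either.
2. Locate the change by peptide mapping, alkylating before digestion to prevent further oxidation. Without MS access, blot with an antibody against Cys106-oxidised DJ-1.
3. If there is no added oxygen, look for a stubborn disulfide on a non-reducing gel and try 10 mM neutralised TCEP overnight. This is the less likely but recoverable case. Desalt before assaying, since reductants can react with nitrophenyl esters.

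Next time, start with freshly reduced, desalted protein in degassed buffer, and use one equivalent of copper for 10 to 30 minutes on ice, ideally in a glovebox. Stop with EDTA before admitting air. Don't add DTT or ascorbate as protection in air, because both recycle copper and generate peroxide. If you can't exclude oxygen, catalase may help, although it won't reliably stop oxidation at the binding site itself. A small time course, with samples quenched in EDTA and assayed for activity, will show how long you can safely work.

Treat any binding results from the overnight incubation as provisional, since they may describe oxidised protein, and make recovery of activity after EDTA your check on future runs. Keep the damaged batch, as it could be a useful control for whether copper binding needs an intact Cys106.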